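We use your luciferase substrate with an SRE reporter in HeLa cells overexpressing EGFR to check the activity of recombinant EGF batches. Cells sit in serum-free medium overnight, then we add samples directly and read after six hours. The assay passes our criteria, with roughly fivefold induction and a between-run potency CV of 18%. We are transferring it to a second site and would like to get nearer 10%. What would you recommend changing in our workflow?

Start by supplying both sites with one bank of thaw-and-use cells and reporting potency relative to a shared EGF standard on every plate, if you don't already. These address cell drift and daily variation, and fivefold induction is ample.

Next, tighten sample handling. Use low-binding plastic and 0.1% BSA to limit EGF adsorption, with three independent eight-point dilution series in varied inner-well positions and a parallel four-parameter fit. Fix the starvation time, share reagent lots, and bring plates and substrate to room temperature before a timed read.

Also compare direct addition with a fresh medium change, since EGFR ligands released overnight can add variable background. Keep it only if precision improves.

Check performance over six runs per site. If needed, averaging three independent runs should bring 18% to about 10%.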